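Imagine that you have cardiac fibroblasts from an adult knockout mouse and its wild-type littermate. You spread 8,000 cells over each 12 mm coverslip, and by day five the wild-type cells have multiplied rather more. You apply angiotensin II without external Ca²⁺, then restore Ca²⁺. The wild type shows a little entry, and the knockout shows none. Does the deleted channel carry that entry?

You cannot tell yet. Both cultures began near 70 cells/mm², and the knockout stayed sparser. After five days with few neighbors, these fibroblasts tend to resemble myofibroblasts. They express α-smooth muscle actin, release less stored Ca²⁺, and may show no entry whatever their genotype. Slow growth can therefore pass for a channel defect.

So repeat the experiment with both genotypes above about 300 cells/mm². You need hardly any more cells, because crowding is local. After a day of pre-plating in a flask, pipette 10,000 cells in just 10 µL onto dry glass. A 5 mm spot gives you around 500 cells/mm². Let them settle for one to two hours in a humid incubator, then ease in 1–2 mL of medium. Withdraw serum at least a day ahead, substituting 0.01% albumin, and record away from the rim.

Count nuclei and stain sister coverslips to confirm that the genotypes match at the same age. Our target comes from one laboratory's limited experience, so if wild-type entry remains poor, test a range of densities.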